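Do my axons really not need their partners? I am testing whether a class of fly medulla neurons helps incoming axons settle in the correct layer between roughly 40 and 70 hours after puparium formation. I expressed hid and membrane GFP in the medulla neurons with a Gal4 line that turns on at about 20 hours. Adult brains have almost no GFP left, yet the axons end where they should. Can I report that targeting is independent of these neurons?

Best answer: Not yet, because the partners may have been there when the axons settled. Hid has to build up, the cells have to die, and their membranes have to be cleared. In the pupal brain, about half the signal can remain two days after driver onset, even if adults look empty. That estimate rests on limited evidence from one cell type, so measure yours.

Dissect ablated animals and controls without hid at 40, 55 and 70 hours, and as adults. In the same region and depth of each brain, calculate R = mean GFP / mean neuropil counterstain. At each age, loss = 1 − mean R(ablated) / mean R(control).

Repeat this with a driver active by puparium formation. Lines that look identical in adults can differ greatly in pupae, so use whichever leaves least between 40 and 70 hours while preserving the layers and unrelated inputs.

If targeting now fails, lingering partners probably hid the requirement. If it stays normal, claim independence only for the hours when they were largely gone.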